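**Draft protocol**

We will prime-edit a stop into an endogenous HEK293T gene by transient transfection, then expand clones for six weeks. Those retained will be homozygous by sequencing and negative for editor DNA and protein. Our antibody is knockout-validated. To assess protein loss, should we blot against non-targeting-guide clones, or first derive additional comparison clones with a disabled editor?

**Comments**

Antibody specificity is the customary worry, but yours is already validated.

Your control never had machinery at the gene, and such a mismatch can make a tool's mere presence look like its product. In freshly transfected cells, targeted nickase can reduce reporter protein without editing or lowering mRNA, exaggerating efficiency. That background should matter little once the editor is gone, and your clones will have lost it. The first option is sound.

1. Grow several edited and non-targeting clones to similar density.
2. Load equal amounts of lysate and blot within the linear range.
3. Normalize to total protein, and report the reduction as the consequence of the verified stop.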